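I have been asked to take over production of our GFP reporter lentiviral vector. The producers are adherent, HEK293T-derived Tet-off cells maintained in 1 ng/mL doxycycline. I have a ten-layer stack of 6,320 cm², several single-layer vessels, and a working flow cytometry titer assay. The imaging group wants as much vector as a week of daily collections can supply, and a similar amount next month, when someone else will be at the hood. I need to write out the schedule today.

The step that matters most is getting the doxycycline out. My instinct is to rinse with PBS, but 293T cells hold on weakly, and I need this layer all week. Rinsing tends to make the total yield smaller and less repeatable, probably because each pair of hands loosens the cells differently. I will just drain and refill.

Will that remove enough drug? What remains is the starting concentration × retained volume / (retained volume + fresh volume). If 25 mL stays behind and I add 1,225 mL, I get 0.02 ng/mL, ignoring drug inside the cells. The next change dilutes it again, so medium changes should suffice.

This is my schedule:

1. I will seed 20,000 cells/cm², about 126 million in all, and grow them for 96 hours with doxycycline. Poly-L-lysine is unlikely to help, so I will skip it.
2. I will drain gently, with no rinse of either buffer or medium.
3. I will immediately start a slow fill with 1,225 mL of warm, doxycycline-free complete medium, within the working range of 0.16–0.24 mL/cm². Then I will level the layers and incubate.
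4. At 24 hours, I will discard the medium and refeed.
5. From 48 hours, I will collect and refeed daily until the layer is coming off substantially.

Each collection gets an infectious titer and a count of detached cells. My measure of success is the sum of (titer × harvest volume) divided by growth area, since an early peak says little about the week. I will choose future fill volumes by the same measure and allow for roughly a quarter less per area in the stack than in single layers.

The evidence behind this is narrow, so I cannot promise a particular gain. If induction lags despite an intact layer, I will compare rinsed and unrinsed vessels in replicate.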